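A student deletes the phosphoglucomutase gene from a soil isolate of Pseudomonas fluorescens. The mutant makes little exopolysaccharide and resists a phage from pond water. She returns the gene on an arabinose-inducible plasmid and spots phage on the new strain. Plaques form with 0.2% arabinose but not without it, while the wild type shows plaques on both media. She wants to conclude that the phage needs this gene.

**1. Has she shown complementation?**
Not yet. Arabinose itself can restore infection in some sugar-metabolism mutants, which an already sensitive wild type cannot reveal.

**2. Could a pathway map or polysaccharide assay exclude that?**
No. Rescue can occur without a known bypass or measurable polysaccharide recovery.

**3. What settles it?**
She should spot phage dilutions on the wild type, empty-vector mutant and complemented mutant, each with and without arabinose. If the empty-vector mutant stays resistant on arabinose, the gene earns the credit. If it becomes equally sensitive, she should retest using the native promoter.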